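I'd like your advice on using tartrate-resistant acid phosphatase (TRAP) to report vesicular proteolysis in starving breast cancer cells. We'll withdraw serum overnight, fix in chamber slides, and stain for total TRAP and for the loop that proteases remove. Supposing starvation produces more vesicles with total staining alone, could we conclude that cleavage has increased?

You would be reading a change in binding at one site as a change in amount, yet binding also shifts when neighbours cover or uncover that site. The receptor Siglec-1 seems to multiply, judged by one antibody, when the cell-surface sugars it holds are removed.

Conversely, if starvation sends precursor into vesicles where its loop is obscured, you would mistake relocation for proteolysis.

That effect of starvation is only a suspicion, but loop-negative TRAP vesicles do occur without detectable cleaved protein, and may contain masked precursor. Include cells whose reducing blots show only precursor, both fed and starved, and stain them identically. If they show the mismatch, your images cannot identify the isoform. If only cleaving cells show it, confirm by blotting isolated vesicles before claiming more cleavage.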